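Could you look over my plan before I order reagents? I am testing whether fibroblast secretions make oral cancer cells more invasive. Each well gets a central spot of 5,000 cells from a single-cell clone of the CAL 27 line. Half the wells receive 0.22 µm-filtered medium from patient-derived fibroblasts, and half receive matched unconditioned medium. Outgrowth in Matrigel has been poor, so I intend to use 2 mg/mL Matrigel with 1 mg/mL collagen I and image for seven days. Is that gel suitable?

Yes, go ahead with the collagen. The time to avoid it is when a dense tumour spot contains its own fibroblasts, because they can contract the matrix and break it down in around five days. Your wells hold only a cloned carcinoma line. The fibroblasts stay in their flask, and the filter keeps them out of the feed, so that source of contraction is absent.

Here is how I would run it.

1. Neutralise the collagen on ice, combine it with Matrigel at your planned concentrations and use one preparation for both groups.
2. Seed the spots, let the gel set at 37°C and take baseline images.
3. Feed both groups on the same schedule with matched serum levels, so that conditioning is the only intended difference.
4. Photograph each well daily, noting gel condition as usual. Measure area and perimeter²/(4π × area), which increases as the edge becomes more ragged.
5. Compare changes from baseline across independent repeats. Larger, more irregular outgrowth in conditioned medium would support your hypothesis.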